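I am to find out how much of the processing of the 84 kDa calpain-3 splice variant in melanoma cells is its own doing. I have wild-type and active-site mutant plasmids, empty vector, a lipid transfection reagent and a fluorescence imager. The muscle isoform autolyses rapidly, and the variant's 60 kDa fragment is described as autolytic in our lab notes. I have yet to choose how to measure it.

That description assigns a cause on the strength of a relative's behaviour. When two processes can leave the same product, measuring the product adds them together, and only removing one separates them. Here the two are self-cleavage and cutting by the cell's enzymes. If I simply measured the 60 kDa band in the wild type, I would probably credit the variant with far too much autolysis.

The mutation eliminates only the cuts that depend on the construct's activity, and this variant does not follow its muscle counterpart. On limited, qualitative evidence, I should expect comparable 84 kDa bands and matching fragments, perhaps lighter in the mutant, even though essentially only the wild type reduces cell numbers. Other proteases are the likely explanation, but none has been identified.

I will transfect all three plasmids together and harvest at 24 hours, collecting attached and floating cells separately. Parallel samples will go straight into denaturing buffer to exclude breakdown during extraction, and I will test the mutant's inactivity on a substrate. For each lane, I will calculate fragment signal divided by fragment plus full-length signal. If that fraction is unchanged in the mutant, it points to other proteases, while a partial drop suggests both routes. Only fragments that disappear will be called wholly activity-dependent.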